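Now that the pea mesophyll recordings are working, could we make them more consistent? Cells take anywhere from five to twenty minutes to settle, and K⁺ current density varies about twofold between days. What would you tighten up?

I'd tighten up access resistance first, then the plants and digestion. Variable settling usually reflects how quickly the pipette dialyses the cell, while shifts between days more often come from the preparation. Twofold variation is quite ordinary for mesophyll, so expect to narrow it rather than eliminate it.

Your existing recordings should tell you where to start. Plot settling time against series resistance and capacitance. If the slow cells are large or poorly accessed, choose a narrow diameter range, such as 30 to 35 µm, and keep pipettes within about 1 MΩ of each other. Then plot current density against series resistance and time since isolation, to separate voltage error from ageing. At 1 nA, an uncompensated 20 MΩ costs you 20 mV.

Start a timer at break-in and give the same test pulse every 30 seconds. Record in a fixed window, say 10 to 15 minutes, provided the current changes by less than 5% over two minutes. Set acceptance limits beforehand, such as a gigaohm seal and access below 20 MΩ with under 20% drift, and use the same compensation throughout, around 70%. If access creeps up, a little suction often reopens it.

For the preparation, take the youngest fully expanded leaves from plants of the same age and watering history, at the same hour of the light cycle. Fix the enzyme lot, tissue amount, digestion time and temperature, then keep the cells on ice and use them within about six hours. Freeze one batch of internal in aliquots, add MgATP on the day, and check pH and osmolality. Buffer free calcium and keep the bath within a degree or two, since both affect potassium currents.

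If days still differ, interleave controls and treatments within every preparation, aiming for four or five cells per group across at least three preparations, and treat preparation as the replicate. Perforated patch is worth its slower access only if the settling turns out to be continuous rundown.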